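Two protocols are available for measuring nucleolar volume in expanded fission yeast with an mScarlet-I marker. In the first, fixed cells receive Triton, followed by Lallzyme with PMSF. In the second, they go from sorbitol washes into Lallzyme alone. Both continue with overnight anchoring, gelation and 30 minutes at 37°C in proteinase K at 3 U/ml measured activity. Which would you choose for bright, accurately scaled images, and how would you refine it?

Model answer: The choice turns on whether a reagent's unintended activity is dispensable. That cannot be judged from its own step alone. If it degrades something that a later step must also degrade, and the later step is run near its lower limit, suppressing it can push the whole process below what is required.

The first protocol looks protective because PMSF restrains the protease that accompanies Lallzyme. But expansion requires protein cleavage, and 3 U/ml proteinase K offers no surplus. Cells treated this way fail to enlarge fully or lose their shape. Because volume goes as the cube of length, assuming fivefold expansion would greatly underestimate nucleolar size.

I would choose the second protocol. Lallzyme's contaminating protease probably completes the homogenization together with proteinase K, although that explanation is inferred, so it should be left working. This need not dim the marker, as wall digestion causes little loss when cells have not first been permeabilized, possibly because the tag is harder to reach. My refinement would be 0.05% fresh glutathione during gelation, to intercept radicals that damage the fluorophore. I would accept the preparation once cell width and nuclear diameter had each risen about fivefold, and retitrate proteinase K after any change to the wall digest.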